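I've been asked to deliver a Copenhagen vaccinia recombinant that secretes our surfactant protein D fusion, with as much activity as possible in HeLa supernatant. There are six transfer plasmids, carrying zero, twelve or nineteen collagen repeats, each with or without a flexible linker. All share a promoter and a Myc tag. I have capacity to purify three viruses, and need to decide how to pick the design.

Transfecting infected cells would rank all six quickly, but I'd be selecting on a stand-in. A stand-in can identify a potent molecule while misjudging how much of it the real process supplies. If my plasmid winner loses yield once it sits in the genome, I'll deliver an inferior virus, with nothing beside it to show me that.

With this scaffold, the collagen-containing designs are the suspects. They can top the screen, express poorly as recombinants, and lose to the collagen-free linker version. That's unexplained and rests on one fusion partner, so I can't just apply a correction.

I'll screen only to shortlist, then build two active collagen designs and the best collagen-free one together, whatever its rank. With sequenced, titred stocks, I'll match multiplicity and harvest time. A reducing Myc blot should reveal any yield problem, and titrated activity per volume from those infections will decide.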